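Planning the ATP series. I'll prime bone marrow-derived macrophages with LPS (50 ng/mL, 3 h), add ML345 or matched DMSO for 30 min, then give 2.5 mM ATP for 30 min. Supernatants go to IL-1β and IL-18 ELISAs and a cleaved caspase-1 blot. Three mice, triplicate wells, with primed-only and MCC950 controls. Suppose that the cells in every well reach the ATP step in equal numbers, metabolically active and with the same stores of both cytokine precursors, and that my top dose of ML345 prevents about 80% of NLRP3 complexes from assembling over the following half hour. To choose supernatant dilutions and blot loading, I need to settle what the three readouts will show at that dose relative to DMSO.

My first question is whether the ML345 and DMSO wells differ in anything besides inflammasome assembly. A toxic compound could lower cytokine release simply by leaving fewer working cells. To imitate this much inhibition, though, it would have to disable most of them, and I have stipulated equal numbers, active metabolism and equal precursor stores when ATP arrives. Sudden toxicity in the final half hour is unlikely, and lysis would tend to spill precursors into the medium.

The groups will differ in pyroptosis, and that doesn't cancel. The DMSO cells will release more of their contents, including pro-IL-1β, which some ELISAs partly detect. That could shift the ratio modestly, but it follows from NLRP3 activity and won't reverse the result. It does mean that loading equal supernatant protein would distort the blot, so I should load equal fractions of each well.

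Could the remaining complexes process enough precursor to hide the inhibition? They would have to make up a fivefold deficit. Assembly is largely all-or-none in each macrophage, so I mostly expect fewer responding cells, and those cannot process their neighbours' stores. Release should therefore track assembly reasonably well, though not exactly.

I expect all three readouts to fall substantially, with IL-1β and IL-18 at roughly a fifth of the DMSO values after subtracting the primed-only background, and a much fainter caspase-1 p20 band. MCC950 should be near background. As rough starting points, I'll run IL-1β at 1:10 and 1:50 for DMSO and 1:2 and 1:10 for ML345, and the less abundant IL-18 neat and at 1:5 or below. For the blot, I'll concentrate equal supernatant volumes, include a fivefold dilution of the DMSO sample for comparison, and take short and long exposures.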